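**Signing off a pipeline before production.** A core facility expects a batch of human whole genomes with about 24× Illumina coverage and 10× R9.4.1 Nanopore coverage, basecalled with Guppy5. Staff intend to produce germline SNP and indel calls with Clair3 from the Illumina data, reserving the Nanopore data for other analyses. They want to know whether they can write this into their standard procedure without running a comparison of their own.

**Action.** Keep Illumina-only Clair3 as the default, but verify it on one chromosome before fixing the procedure, because results are not the same from lab to lab.

**Reason.** The obvious alternative, passing all the reads to Clair3-MP, gives roughly two to three times the error when 20× to 30× Illumina is paired with such shallow R9.4.1 data. The planned route avoids that overall penalty entirely.

**Verification.** Obtain reads made with the facility's chemistry from a truth sample outside the training set. Subsample a chromosome to 24× and 10×, respectively. Generate three callsets: one from each platform with its best available caller, and one joint. Record F1 for SNPs and for indels, overall and in the regions that clients need. Divide 1 − F1 for the joint calls by 1 − F1 for the better single platform. If the quotient is about one, rerun with a new random seed.

**Decision.** Specify joint calling if the quotient is below one for the required variants and regions. Otherwise, sign off the Illumina-only procedure.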